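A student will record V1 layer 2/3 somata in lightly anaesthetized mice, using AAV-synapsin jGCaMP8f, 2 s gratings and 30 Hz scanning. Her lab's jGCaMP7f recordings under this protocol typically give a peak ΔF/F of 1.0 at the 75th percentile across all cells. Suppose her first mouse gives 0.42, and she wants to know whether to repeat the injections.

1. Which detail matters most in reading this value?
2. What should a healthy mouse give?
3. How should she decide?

1. The benchmark comes from 7f. In this preparation at 30 Hz, 8f gives smaller grating peaks than 7f, 8m similar ones and 8s larger ones, although all three give larger single-spike responses.

2. Expect roughly 0.4 times the 7f value, so 0.42 looks ordinary.

3. She should calculate the same percentile in 8f controls with identical gratings, frame rate and analysis. Those should also lie near 0.4, in which case she should keep the mouse, adopt the control range as her benchmark and skip the repeat injections.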